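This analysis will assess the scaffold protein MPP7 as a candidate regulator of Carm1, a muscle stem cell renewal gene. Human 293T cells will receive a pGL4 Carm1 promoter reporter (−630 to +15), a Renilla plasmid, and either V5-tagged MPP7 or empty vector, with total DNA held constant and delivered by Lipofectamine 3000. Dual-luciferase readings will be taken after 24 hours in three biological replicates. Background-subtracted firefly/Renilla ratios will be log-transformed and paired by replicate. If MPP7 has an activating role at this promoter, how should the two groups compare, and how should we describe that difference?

Let's trace the signal. MPP7 is a scaffold, so it would act through partners that reach the promoter. Since 293T cells have YAP/TAZ, TEAD and other common transcriptional machinery, they are a reasonable host, and 24 hours is enough for MPP7 and luciferase to accumulate.

Could any overexpressed scaffold raise the reading? We hold total DNA constant, and Renilla largely corrects for delivery and general changes in expression. An artefact would therefore have to favour firefly over Renilla by about as much as the real effect, and nothing here suggests that. We can check that raw Renilla counts aren't consistently falling with MPP7. An unrelated scaffold or binding mutant would matter for a later claim of specificity, but it doesn't change this prediction.

If MPP7 activates the promoter, we expect a higher firefly/Renilla ratio with MPP7 than with empty vector. We subtract the control log ratio from the MPP7 log ratio within each replicate, average the three differences and back-transform, giving a geometric mean fold increase with its confidence interval. We describe this as MPP7 overexpression increasing Carm1 promoter reporter activity in 293T cells, without implying direct DNA binding or regulation of the endogenous gene in muscle stem cells.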